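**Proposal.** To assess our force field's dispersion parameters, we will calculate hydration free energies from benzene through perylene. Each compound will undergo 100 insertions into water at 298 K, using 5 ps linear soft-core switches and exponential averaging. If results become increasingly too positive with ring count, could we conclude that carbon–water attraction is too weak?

**Review.** The rearrangement demanded grows along this series while the time allowed stays fixed. The further a system trails its driving, the more work it dissipates, and finite averages retain some of that excess. Larger aromatics will trap more water and eject it late, producing your proposed trend even with perfect parameters. You could end up refitting a sound model.

Reduce the lag first by combining the soft cores with enveloping distribution sampling. For each compound, determine the mean μ and standard deviation σ of U_B − U_A when decoupled (A) and coupled (B). Use the offset E = (1−λ)μ_A + λμ_B and an initial smoothness s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B), whose negative sign draws trailing configurations toward E and opens cavities sooner. Add reverse switches, include E's change in the work, and require overlapping distributions before comparing the Bennett estimate, plus μ_B, with experiment.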